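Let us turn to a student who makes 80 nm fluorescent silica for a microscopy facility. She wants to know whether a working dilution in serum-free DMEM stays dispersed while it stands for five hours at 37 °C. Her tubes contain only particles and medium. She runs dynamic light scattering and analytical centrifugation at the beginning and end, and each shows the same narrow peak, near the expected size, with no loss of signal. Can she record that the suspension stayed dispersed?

Yes, she can. Some of you will have hesitated at the words serum-free, so let us recall when that hesitation is justified. Put silica onto cells without serum and it can collect at their membranes in masses a micrometre or more across, however good the suspension looked beforehand. Under STED, those masses overwhelm the photodiodes and leave the software no intensity valleys along which to divide them. That is why someone counting uptake includes serum and inspects exposed cells.

But what is in her tubes? She has particles and medium. There are no membranes for the silica to collect on, and her question concerns the very liquid that her instruments sampled. She does not even have serum proteins contributing to the scattering.

So she reads the data in the ordinary way. She overlays the early and late distributions and looks for a shifted peak, a tail towards larger sizes or a drop in signal. Finding none, she records that the batch remained dispersed for five hours at that concentration and temperature in that medium. Her question is answered.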